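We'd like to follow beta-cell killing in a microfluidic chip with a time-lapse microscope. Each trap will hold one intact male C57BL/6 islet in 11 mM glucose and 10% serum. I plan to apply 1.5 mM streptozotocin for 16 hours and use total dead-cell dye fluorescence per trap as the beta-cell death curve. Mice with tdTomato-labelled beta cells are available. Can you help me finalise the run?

Start with 1 mM. Over 16 hours it selectively reduces beta cells, whereas 1.5 mM kills almost every islet cell, so your curve would include non-beta deaths. Check this in your chip with vehicle and fresh 0.5, 1 and 1.5 mM streptozotocin. Use reporter islets, a nuclear stain and optical sections to count living beta and non-beta cells separately, each relative to vehicle. Count survivors, because tdTomato disappears from dying beta cells. Record your time courses at a dose where the beta-cell count alone declines.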